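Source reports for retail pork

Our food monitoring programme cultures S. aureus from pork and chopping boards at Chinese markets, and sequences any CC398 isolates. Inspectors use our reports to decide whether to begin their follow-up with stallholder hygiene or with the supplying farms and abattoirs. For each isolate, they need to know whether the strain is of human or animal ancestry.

The tempting shortcut is to check the three canonical SNPs and blame handlers for every "human" result. However, a Chinese animal-adapted lineage gives that result too, so inspectors could be sent to the wrong place.

1. Obtain genomes from live animals in the region, including methicillin-susceptible isolates. These are the critical references, since meat isolates have no certain host.
2. Build a recombination-masked core tree of these, the market isolates, regional human isolates and overseas references, so that each possible ancestry is represented.
3. Mark the classic livestock clade using the SNPs, which remain useful for that purpose.
4. Record regional livestock ancestry for human-typing isolates that fall securely among the animal references and lack a complete scn, chp and sak set. Treat tet(L) as corroboration. Do not require tet(M), which characterises the classic clade.
5. Record human ancestry for members of human clades, which usually keep those immune evasion genes. Leave doubtful cases unassigned to avoid false leads.
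6. Recommend sampling suppliers and staff, because handlers can carry livestock strains and ancestry cannot prove the contamination route.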